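Anyone who tests touch in rats would expect the filaments used on paws to serve for the face. Yet a rat busy eating often needs more than the paw set's top force of 15 g before it pulls its chin away. Stop there, and an animal that feels perfectly well is scored as unresponsive.

People counting tumour cells in blood make a similar assumption. Their directly labelled cytokeratin antibodies perform well on a cell line rich in that protein, but miss most cells with little of it. A bright secondary antibody brings many of the missing cells into view.

In each case, the test was fitted to an easy target, and a harder target falls below what it can register.

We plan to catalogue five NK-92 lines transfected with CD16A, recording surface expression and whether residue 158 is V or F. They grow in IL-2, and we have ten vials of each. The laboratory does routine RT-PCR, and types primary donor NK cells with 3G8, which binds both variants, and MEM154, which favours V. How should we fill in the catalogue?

One available method would ask us to infer identity from a missing signal, using expectations formed elsewhere. Donor cells stand where the paw and the bright tumour line stood. Our transfectants are the harder target, with CD16 staining roughly 10- to 100-fold lower, so false entries would tend to read F. Stronger filaments and secondary antibodies help in those other fields, but amplification is not an established remedy here.

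Remember that a 158V transfectant can give a clear 3G8 peak and little MEM154 signal, probably because of low receptor density, while donors type perfectly. Weak staining cannot earn an F. Fill the expression column using 3G8. Fill the variant column by sequencing cDNA across residues 48 and 158, with parental cells and a control lacking reverse transcriptase. Until the reads arrive, enter "undetermined".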